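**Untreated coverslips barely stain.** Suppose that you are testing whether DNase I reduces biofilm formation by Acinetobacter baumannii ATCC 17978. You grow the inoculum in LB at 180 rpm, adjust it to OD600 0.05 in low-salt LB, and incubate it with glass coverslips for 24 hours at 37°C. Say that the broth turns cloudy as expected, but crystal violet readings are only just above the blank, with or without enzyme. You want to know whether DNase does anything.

**Likely problem.** The inoculum was shaken. On glass, this strain builds much more 24-hour biofilm from a static starter, and bringing a shaken one to the same OD does not close the gap. With so little control signal, you cannot conclude that DNase is ineffective.

**Remedy.** Let a fresh LB starter stand at 37°C for 24 hours, and use the same vessel, volume and mixing routine for each repeat. Dilute it directly into low-salt LB, taking a volume equal to 0.05 times the final volume over the measured OD600. Divide this suspension between DNase and buffer-only wells, with 3 mL and one vertical coverslip in each.

After 24 hours at 37°C, dry the glass and apply 0.04% crystal violet for 20 minutes. Wash repeatedly with distilled water, elute with 33% acetic acid, and read at 600 nm against sterile blanks.

**Interpretation.** Setting the old DNase readings against new, heavier controls could create false inhibition. Repeat both groups together, and judge the enzyme from the static-starter runs alone.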